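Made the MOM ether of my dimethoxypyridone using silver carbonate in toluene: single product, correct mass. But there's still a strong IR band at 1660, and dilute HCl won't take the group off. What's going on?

You have almost certainly made the N-MOM pyridone. It has the same mass as the ether, but keeps its carbonyl, which explains the 1660 band, and is much harder to cleave. A true O-MOM pyridine should have ring bands nearer 1600 and come apart readily in dilute HCl.

Silver carbonate in toluene favours oxygen with ordinary alkyl halides, but with chloromethyl ethers and methoxy pyridones it can give only the N-isomer. The reason is uncertain. MOMCl reacts with oxocarbenium character, and the ether may also form first and then rearrange, helped by heat or acid.

Confirm it by carbon NMR or HSQC. The MOM methylene should be around 72–80 ppm on nitrogen, against about 92 on oxygen. In HMBC, N-MOM protons correlate with both ring carbons flanking the nitrogen. The carbonyl shift alone won't settle it, since both isomers have signals around 160 ppm.

If you need the ether, drop the silver and switch to DMF, since less polar solvents tend to favour nitrogen here. Try 100 mg in dry DMF (about 0.3 M) with DIPEA (2 equiv), adding fresh MOMCl (3 equiv) in the hood, as it is carcinogenic. Stir at room temperature for about three hours, and follow it by TLC. The ether normally runs faster, so an early fast spot giving way to a slower one suggests rearrangement. Add water and extract with ethyl acetate. The isomer ratio depends on the ring, so take a crude NMR, in C₆D₆ to avoid acidic chloroform. Expect some N-isomer to separate, and put 1% triethylamine in the column eluent.

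If it still goes on nitrogen, benzyl bromide with silver carbonate is more reliably O-selective, and the group comes off by hydrogenolysis. PMB is the better choice if you want removal with TFA.

If you only need the NH masked, your compound may serve, though I'd make the ether for any benzylic lithiation, as the N-isomer can give the usual anion colour yet fail to add to a ketone. If you keep it, test deprotection before going further. Try warm TFA on a few milligrams, followed by aqueous ammonia after evaporation to break down any N-hydroxymethyl intermediate. Boron tribromide or hot concentrated acid would put your methoxy groups at risk, so if TFA fails, I'd start again from the pyridone.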